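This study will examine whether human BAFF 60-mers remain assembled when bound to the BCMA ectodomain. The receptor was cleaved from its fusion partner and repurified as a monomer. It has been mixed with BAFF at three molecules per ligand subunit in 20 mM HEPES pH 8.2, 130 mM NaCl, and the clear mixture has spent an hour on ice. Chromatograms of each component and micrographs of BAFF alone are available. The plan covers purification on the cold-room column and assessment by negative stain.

The sample will follow the standard cold workflow, with the supernatant taken forward.

That workflow can fail when BAFF 60-mer is combined with a bivalent Fc fusion such as atacicept. Nearly all of that complex can precipitate on ice, and it must then be recovered by warming the pellet and purified at room temperature. Our receptor is monomeric and has no second arm to connect particles, and the mixture is clear after chilling. There is therefore no reason to change the handling temperature.

1. We will reserve an input sample and centrifuge the remainder at 4°C to remove dust and incidental aggregates.
2. We will load the supernatant onto a Superdex 200 Increase column equilibrated in cold binding buffer, using the flow rate of the reference runs.
3. We will collect the early peak and the later peak of excess receptor, assigning them against the chromatograms of the separate components.
4. We will analyze the input and fractions by SDS-PAGE on a gel suitable for small proteins. BCMA in the early fractions, where it does not elute alone, will count as evidence of binding.
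5. We will dilute the early fractions to about 20 µg/ml, apply them promptly to grids and stain with 2% uranyl formate.
6. We will image at the magnification used for BAFF alone and compare particle shape, diameter and the frequency of broken shells, using the same picking criteria for both samples.

Elution near the void will not by itself count as evidence of intact particles, since aggregates appear there too. The small ectodomain may add little visible width, so the gel will carry the evidence for binding and the images will carry the evidence for assembly. We will conclude that bound BAFF remains assembled if the same fractions contain both proteins and separate, regular shells.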